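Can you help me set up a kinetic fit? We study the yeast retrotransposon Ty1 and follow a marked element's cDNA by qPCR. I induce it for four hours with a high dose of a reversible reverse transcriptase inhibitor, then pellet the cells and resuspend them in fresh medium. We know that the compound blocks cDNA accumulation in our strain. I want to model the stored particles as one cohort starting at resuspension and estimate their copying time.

A quick fit could report slow recovery from the drug as slow copying by Ty1. Reversible binding to an enzyme does not guarantee a prompt restart inside cells. Lentiviral vector cDNA synthesis can stay suppressed after high-dose nevirapine is removed. That evidence is narrow and may not carry over to yeast, so allow for a shallow initial curve and test it.

Split the culture into untreated, pulsed and continuously treated portions, and pellet them all alike. Assay early and late products at resuspension, every hour and much later. Put everything on the scale of one untreated reference, because separate scaling conceals incomplete recovery. The continuous portion reveals leakage through the block, while the untreated portion's initial rise provides the slope for comparison.

Next, vary washing, dose and exposure time. A benefit from extra washes suggests carryover, and a deficit that grows with exposure suggests loss of competent particles.

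If your model overshoots after resuspension, add a lag or a fraction that never resumes, and test it on an unfitted schedule. Assume one cohort only if recovery proves prompt.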